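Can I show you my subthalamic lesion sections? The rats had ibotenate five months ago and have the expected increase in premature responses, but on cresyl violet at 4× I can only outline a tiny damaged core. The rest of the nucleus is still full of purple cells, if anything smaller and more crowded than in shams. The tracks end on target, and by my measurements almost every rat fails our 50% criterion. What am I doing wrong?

You're probably counting glia as surviving tissue. Cresyl violet stains both neurons and glia, and small, crowded cells are just what gliosis looks like after ibotenate. Tracing at 4× can therefore miss much of a lesion, especially months later, when the dense scar may have receded. By five months the nucleus will also have shrunk, so outlining the obvious core underestimates the loss twice over. With tracks on target and the expected behaviour, your lesions may well be fine, so don't exclude anyone yet.

How much cresyl violet misses varies between labs and structures, so check yours. Put a sham and a lesioned section side by side at 40×. Subthalamic neurons have a large pale nucleus, a clear nucleolus and Nissl substance in the cytoplasm, whereas glia show small, darker nuclei with almost no visible cytoplasm. Send me that pair if you can, though you should see the difference within minutes.

Then stain a spare series for NeuN, which leaves glia unlabelled, with shams in the same run. Count surviving neurons through the whole nucleus on each side, blind to behaviour, and express the total as a percentage of the sham mean. Avoid density or percentage of the remaining outline, since shrinkage distorts both. If you have no spare sections, count neurons by morphology on your existing slides.

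Keep the 50% criterion, apply it to neuron loss in every rat, and record the change of method. If the cells really are neurons in near normal numbers, the lesions are partial, and I'd check the ibotenate and its delivery before the next cohort.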